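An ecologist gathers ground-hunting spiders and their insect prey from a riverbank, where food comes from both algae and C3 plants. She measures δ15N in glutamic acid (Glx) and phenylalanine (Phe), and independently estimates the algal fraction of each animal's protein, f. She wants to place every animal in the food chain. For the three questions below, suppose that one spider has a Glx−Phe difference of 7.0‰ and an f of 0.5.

**1. The consumer is a spider. Why does that matter?**

Its own feeding step probably contributes only about 1.9‰ to Glx−Phe, while each earlier step contributes about 7.6‰. Treating them alike registers the last step as merely a quarter of a level.

**2. What is its trophic position?**

The producers start at β_mix = 3.4 × f − 8.4 × (1 − f), or −2.5‰. Giving the spider its own term yields:

TP = 2 + (Glx−Phe − β_mix − 1.89) / 7.64 = 2 + (7.0 + 2.5 − 1.89) / 7.64 ≈ 3.0

That fits a predator of herbivores. The usual calculation, 1 + 9.5 / 7.64, gives about 2.24, implying a largely vegetarian spider. Using 1.89 for every step gives an equally misleading 6.0.

**3. How far should she trust the answer?**

Support for the spider constant is still slim, and the formula assumes that no spiders were eaten. She should compare Glx−Phe in spiders and the lowest prey from the same energy channel. The excess roughly caps spider enrichment, so one much smaller than 7.6‰ favours the separate term.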